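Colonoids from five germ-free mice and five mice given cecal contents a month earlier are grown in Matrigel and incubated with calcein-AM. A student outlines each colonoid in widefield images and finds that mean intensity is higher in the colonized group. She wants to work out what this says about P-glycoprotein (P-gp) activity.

Intracellular calcein-AM is hydrolyzed, pumped out, or lost passively, with rate constants h, p, and d. Only hydrolysis produces fluorescence, so in a simple, unvalidated model, brightness follows h/(h + p + d). Colonization can induce both carboxylesterases and P-gp. If h quadruples while p doubles, brightness rises despite stronger pumping. Inward-facing colonoids also retain exported dye, so her images leave even the direction unknown.

She should remove h and open the lumen by measuring digoxin transport across intact monolayers, then compare how far tariquidar lowers each group's ratio of basolateral-to-apical to apical-to-basolateral permeability.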